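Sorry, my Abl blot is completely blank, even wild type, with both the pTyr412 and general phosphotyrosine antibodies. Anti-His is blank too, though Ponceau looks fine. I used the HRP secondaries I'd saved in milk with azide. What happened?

The azide is almost certainly to blame, because it inhibits HRP. That explains why all three antibodies failed despite a good transfer, and your membranes should be reusable.

1. Wash them in TBST three or four times for 10 minutes each. There's no need to strip, but rewet dried PVDF in methanol first.
2. Block for 30 to 60 minutes in 3 to 5% BSA in TBST, since milk can interfere with phosphotyrosine detection.
3. Add fresh, azide-free secondary at about 1:5,000 for an hour at room temperature. The primaries are probably still bound.
4. Wash three times for 10 minutes and develop with freshly mixed ECL.

While they wash, add a microlitre of the old and new secondary dilutions to separate drops of ECL and image them. If only the new one glows, you have your answer. If neither does, try different ECL, then another secondary stock.

If the reagents work but the blots stay blank, check the secondary species and reapply the primaries overnight at 4 °C. Only if anti-His is still blank would I question Abl expression, and then I'd rerun with a known His-tagged protein alongside.

Azide is fine in saved primaries if you wash well afterwards, but make HRP secondaries fresh each time.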